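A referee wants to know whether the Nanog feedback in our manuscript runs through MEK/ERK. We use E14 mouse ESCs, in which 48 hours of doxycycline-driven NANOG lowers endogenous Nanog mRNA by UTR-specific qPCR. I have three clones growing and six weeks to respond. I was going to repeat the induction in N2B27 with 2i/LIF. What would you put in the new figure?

Build the figure around serum/LIF containing only one inhibitor, 1 µM PD0325901. Adapt each clone for at least two passages, verify induction, and compare endogenous Nanog with and without doxycycline. Run 2i alongside.

PD alone holds ERK phosphorylation down and should eliminate the feedback. In 2i, CHIR99021 restores phosphorylation from roughly eight hours after a medium change, even without doxycycline, and the surviving repression can be mistaken for independence.

Because findings elsewhere are mixed, add a phospho-ERK and total ERK time course for both media spanning all 48 hours, including samples just before feeding.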